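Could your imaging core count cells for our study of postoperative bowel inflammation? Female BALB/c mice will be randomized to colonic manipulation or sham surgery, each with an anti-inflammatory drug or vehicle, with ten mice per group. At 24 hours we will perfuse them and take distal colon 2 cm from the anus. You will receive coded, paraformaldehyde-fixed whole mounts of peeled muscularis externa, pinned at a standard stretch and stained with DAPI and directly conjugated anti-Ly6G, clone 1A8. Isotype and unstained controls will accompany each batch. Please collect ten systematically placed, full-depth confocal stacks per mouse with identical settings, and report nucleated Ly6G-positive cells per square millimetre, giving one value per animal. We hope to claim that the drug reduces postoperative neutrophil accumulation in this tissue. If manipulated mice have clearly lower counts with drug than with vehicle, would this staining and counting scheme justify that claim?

The claim depends on whether a lower count could arise without fewer neutrophils in the muscularis. Cell identity is one possible route, because manipulated bowel also recruits many monocytes. Clone 1A8, however, recognizes Ly6G without the Ly6C cross-reactivity of Gr-1 antibodies, so a drug acting only on monocytes would not be mistaken for one acting on neutrophils. Direct conjugation avoids secondary antibody binding to mouse immunoglobulin, while the batch controls and the requirement for a nucleus cover background and debris.

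An anti-inflammatory drug could also change the tissue being measured. Less oedema would pack the remaining cells into a thinner layer, which could hide a real reduction in a count per volume or per optical section. Here the stacks span the full depth and counts are expressed per area at a standard stretch, so thickness largely drops out. If antibody penetrated swollen tissue less well, the vehicle group would be undercounted, shrinking the apparent benefit. In a thin, peeled mouse muscularis, that error should be small anyway.

Ly6G brightness can vary with maturity and activation, but neutrophils generally stain strongly, and a modest shift would have little effect on a count of cells. A drug might also raise circulating neutrophil numbers while restricting their entry into tissue. Perfusion removes most cells free in the vessels, and any such excess left behind would again work against the claim. Patchy infiltration is handled by ten systematically placed fields at a fixed anatomical site. Coding protects the scoring, and one value per mouse matches the unit that was randomized.

None of these routes offers a credible way to manufacture a clear reduction, and the sham groups will show how much accumulation the manipulation caused. Clearly lower counts with drug would justify, with good confidence, the claim of reduced neutrophil accumulation in the distal colonic muscularis at 24 hours. The staining and counting should proceed as proposed.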